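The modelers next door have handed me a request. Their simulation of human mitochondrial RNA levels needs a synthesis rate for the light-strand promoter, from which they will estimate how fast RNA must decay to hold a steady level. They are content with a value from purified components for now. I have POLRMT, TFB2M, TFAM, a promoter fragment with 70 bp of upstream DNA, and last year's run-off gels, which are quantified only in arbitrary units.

At steady state, their decay constant is synthesis rate divided by RNA abundance. If I underestimate synthesis, they will infer RNA that lives too long. Arbitrary units cannot help, so I need fresh reactions with an end-labeled primer, and that primer must not be the bottleneck.

This means using the 5′-phosphorylated trinucleotide for positions +1 to +3, homopolymer though it is. POLRMT extends it well and carries it through to run-off. A dinucleotide would be my usual purchase, but here it slips, or gains the +4 base early and goes no further. I might also be tempted to pin the register with a trimer ending at +4. That molecule is the very same dead-end product, and it primes poorly when added directly. I have no established correction factor for either mistake.

My order of work is as follows.

1. I will label the trimer and confirm that the repeated nucleotide by itself produces no ladder, whereas the +4 nucleotide by itself produces a strong tetramer.
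2. I will check on a denaturing gel that a complete unlabeled NTP mix gives the predicted run-off, since the tetramer alone cannot show that.
3. Using 100 nM promoter and 1 µM each of POLRMT and TFB2M, I will add primer until output stops rising and most primer remains unused.
4. I will scan TFAM on either side of 300 nM to avoid its inhibitory range.
5. I will take several samples over about 5–15 minutes and keep the free primer band in every lane.
6. I will convert each sample to molarity by multiplying total primer concentration by the run-off band's share of lane counts.
7. I will fit the linear portion against time and divide the slope by promoter concentration.

Yields of around 5–10 transcripts per template would be reassuring. I will tell the modelers that the rate omits unprimed RNA and may differ inside mitochondria.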